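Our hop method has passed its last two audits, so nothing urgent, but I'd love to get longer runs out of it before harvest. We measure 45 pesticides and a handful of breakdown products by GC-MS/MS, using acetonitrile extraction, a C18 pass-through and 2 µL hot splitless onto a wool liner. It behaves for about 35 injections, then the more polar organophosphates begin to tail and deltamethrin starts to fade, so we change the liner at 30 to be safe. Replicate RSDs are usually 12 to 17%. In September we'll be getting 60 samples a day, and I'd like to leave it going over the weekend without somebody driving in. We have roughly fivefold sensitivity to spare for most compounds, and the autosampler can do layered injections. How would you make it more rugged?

I'd dilute the extracts and add analyte protectants, since your symptoms suggest hop residue is creating active sites in the inlet.

- Dilute threefold, checking that your weakest compounds still meet their reporting limits.
- Layer about 0.2 µL of protectant into every injection, including standards. Try ethylglycerol, gulonolactone and sorbitol at 100, 10 and 10 mg/mL in aqueous acetonitrile, with a water-containing syringe wash to prevent sticking.
- If deltamethrin still fades, add PSA cleanup to remove hop acids, checking recovery of base-sensitive and acidic analytes.
- Backflush if fitted, or use a guard column.

Before September, validate the changes for every analyte, comparing hop spikes with and without protectant. Gulonolactone plus matrix may suppress a few oxons, such as paraoxon-methyl, which would then need matrix-matched calibration or a protectant-free injection. Then run a weekend-length sequence with QCs every ten injections. If it falls short, consider an automatic liner exchanger or moving the polar organophosphates to LC-MS/MS.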